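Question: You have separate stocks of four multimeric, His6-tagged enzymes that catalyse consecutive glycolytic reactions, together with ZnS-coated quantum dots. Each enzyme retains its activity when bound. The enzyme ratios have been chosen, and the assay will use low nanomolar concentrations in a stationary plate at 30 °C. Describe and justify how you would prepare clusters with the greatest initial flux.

Model answer: Inactivation on the surface is the usual fear with immobilisation, but these enzymes are stated to tolerate binding. What remains open is how several different components are brought onto a shared support. If each is anchored soon after entering the tube, the experimenter probably chooses its neighbours by choosing when to add it. Here the multimers bridge dots into clusters, within which intermediates pass from enzyme to enzyme. Simply combining all the stocks could therefore sacrifice flux, even with every enzyme active.

Addition in pathway order can outperform premixing, while reverse order can underperform it. The proposed arrangement is unconfirmed and laboratories report mixed outcomes, so the method must include a comparison.

I would begin with dots in buffer, then add the enzymes from first reaction to last, mixing gently and waiting 10 minutes after each. In parallel, I would split the dots into quarters and supply one before each enzyme, keeping 10 minutes between additions, as fresh surface can increase flux further. Premixed and dot-free controls would contain identical enzyme concentrations. After a common final incubation, I would add substrate and cofactors, assay in triplicate and select the fastest preparation.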